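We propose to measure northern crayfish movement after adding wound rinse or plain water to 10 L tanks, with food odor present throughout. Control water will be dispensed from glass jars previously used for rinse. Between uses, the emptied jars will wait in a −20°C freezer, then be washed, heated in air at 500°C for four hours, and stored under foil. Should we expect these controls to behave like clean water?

**Review:** The proposal counts on processing to abolish a biological signal. That expectation often fails, because a small, durable remnant can be enough for detection. Indeed, this rinse can still alarm crayfish after about a month frozen and a hundredfold dilution, which lets one pool replace daily donors. Findings differ among labs, so anyone supplying cue that way should check it against water.

Persistence, however, requires some of the active material to remain. Washing followed by four hours at 500°C removes and burns off organic residues, so whatever survives the freezer will be gone before the jars are refilled. I expect the controls to behave like clean water, with no slowing attributable to old cue. Reuse the jars as proposed, and treat those trials as the ordinary baseline for the rinse.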